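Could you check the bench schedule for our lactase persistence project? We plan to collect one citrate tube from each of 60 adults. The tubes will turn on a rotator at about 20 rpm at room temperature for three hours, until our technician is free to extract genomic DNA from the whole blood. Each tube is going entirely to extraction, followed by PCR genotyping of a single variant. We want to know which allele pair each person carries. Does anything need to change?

Your schedule is fine. Hours of rotation do matter when citrate blood is headed for a platelet count. The platelets clump, and after three hours the count is about 30% too low, enough to make a normal donor look deficient. For that measurement I would ask you to use EDTA, or to keep the citrate tube off the rotator and count it immediately.

Your tubes, however, go entirely to genotyping. The genomic DNA comes from white cells, and its sequence is the same whether the platelets around them are separate or stuck together. Nothing you report depends on how many platelets an analyzer can find, so you have no reason to change anticoagulant or draw extra tubes.

Invert each tube at collection to mix in the citrate, and make sure the blood is evenly suspended when you take the extraction aliquot. Check DNA yield and purity as usual, and include known genotypes and a no-template control on each PCR plate. Leave the tubes on the rotator until your technician is ready.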